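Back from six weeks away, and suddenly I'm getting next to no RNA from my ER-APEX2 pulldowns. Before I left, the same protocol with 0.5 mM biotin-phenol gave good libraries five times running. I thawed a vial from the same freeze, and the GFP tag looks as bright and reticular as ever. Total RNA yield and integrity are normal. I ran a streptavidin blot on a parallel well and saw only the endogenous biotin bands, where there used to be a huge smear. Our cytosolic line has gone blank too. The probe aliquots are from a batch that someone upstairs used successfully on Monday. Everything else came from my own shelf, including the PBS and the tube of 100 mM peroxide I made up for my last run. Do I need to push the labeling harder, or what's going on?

Your six-week-old peroxide has almost certainly gone off, so don't push the labeling harder. Dilute peroxide decomposes in storage, and losing the protein smear in both lines points to a shared reagent. The probe worked upstairs, and your expression and RNA look fine.

1. Make fresh 100 mM peroxide by adding 10 µl of 30% stock to 970 µl of water. Use a recently opened bottle, ideally the one used on Monday.

2. Load three wells with your usual 0.5 mM biotin-phenol for 30 minutes. Give one fresh peroxide at 1 mM for a minute, one the same volume from the old tube, and one none.

3. Quench and run the streptavidin blot. A smear with only the fresh peroxide settles it, and you can go straight back to your original protocol.

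If the fresh well is also blank, borrow the actual probe aliquot, medium and PBS from upstairs, then swap yours back in one at a time. That will catch a badly stored aliquot or PBS containing azide, which inhibits APEX2.

From now on, dilute peroxide just before use and discard the remainder. Make fresh ascorbate and Trolox too, since any left from before your trip will have oxidized. The RNA from the failed runs isn't worth pulling down again, as it was never labeled.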